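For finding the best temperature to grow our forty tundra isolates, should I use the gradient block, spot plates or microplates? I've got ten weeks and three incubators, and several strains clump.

Use spot plates, because clumping ruins optical density readings and forty isolates would swamp a gradient block.

Vortex with sterile glass beads and spot 5 µL of tenfold dilutions in triplicate on R2A or your usual agar. Run 4, 10 and 15 °C for three weeks, then 15, 20 and 25 °C for two, with 15 linking the rounds. Bag the plates, photograph them every day or two, and score time to appearance and colony diameter.

Spend the remaining weeks passaging each strain three times at its apparent best, since growth near the upper limit may not last. Go one step cooler if it keeps slowing, and mark any too slow to finish as provisional. Add 30 °C for any still improving at 25.

Microplates are better if you need true growth rates for the smooth growers, and the block suits refining a few priority strains.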